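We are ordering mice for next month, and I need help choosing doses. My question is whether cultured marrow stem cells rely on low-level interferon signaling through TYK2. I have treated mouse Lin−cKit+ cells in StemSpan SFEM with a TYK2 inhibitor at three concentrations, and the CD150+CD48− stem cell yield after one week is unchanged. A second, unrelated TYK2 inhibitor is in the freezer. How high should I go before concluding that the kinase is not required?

No dose in SFEM alone would justify that conclusion. This albumin-containing medium drives differentiation and cytokine production, potentially replacing the weak inflammatory signal you are trying to remove. Escalating could simply add off-target toxicity.

Give every mouse four arms: vehicle and inhibitor in SFEM, and the same pair in low-inflammation polyvinyl alcohol (PVA) medium. For the latter, supplement F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, SCF at 10 ng/ml and TPO at 100 ng/ml. Look for the lowest effective concentration in PVA, use it in both media, and verify any loss with your freezer compound. Add an APEX1 nuclease inhibitor as a control that should impair growth in both.

Use absolute stem cell numbers on days 3 and 7 to compute log(inhibitor/vehicle), and compare media with a paired test. Check that lineage-positive cells and secreted CCL5, IL-1β and IFN-β really are lower in PVA.

Whether TYK2 dependence can be masked is an open question. If a defect appears only in PVA, measure target engagement in both media before crediting cytokines, as albumin could be reducing drug exposure.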